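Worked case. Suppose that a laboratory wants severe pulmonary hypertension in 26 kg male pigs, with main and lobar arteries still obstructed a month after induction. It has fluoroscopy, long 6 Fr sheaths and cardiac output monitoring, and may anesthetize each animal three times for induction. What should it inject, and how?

The material must pass through a narrow tube, lodge in a much wider one, and remain. Compact objects that are easily delivered tend to travel onward, while digestible ones disappear. Here, microspheres would settle peripherally and clot would dissolve, usually leaving mean pressure below 40 mmHg.

A long thread meets all three demands, probably by tangling after release. Silk works alone, without clot, beads or drugs. Flush sterile 15 cm size 0 strands one by one, each from a 10 mL syringe of saline, using about 15–30 per session. Embolize left, right and left in successive weeks, leaving the right cranial lobe perfused. End the respective sessions when mean pulmonary pressure exceeds 40, 45 and 50 mmHg. Falling output, mean systemic pressure below 60 mmHg or complete occlusion ends a session early, though some animals may still die. Four weeks after the third session, expect about 50 mmHg and verify the plugs by angiography.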